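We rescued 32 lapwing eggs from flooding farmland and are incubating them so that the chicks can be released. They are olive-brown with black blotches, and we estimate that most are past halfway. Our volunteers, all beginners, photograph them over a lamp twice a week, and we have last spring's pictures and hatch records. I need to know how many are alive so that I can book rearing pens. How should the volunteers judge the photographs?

The natural first move is to hunt for blood vessels, but dark, blotched shells can conceal them, and you would probably book too few pens.

Have volunteers examine where the bright air space meets the contents, with the lamp at the blunt end. A clean, smooth edge counts as alive. An indistinct edge counts as not alive, since it suggests decay or infertility. Poor pictures should be retaken. For uncertain eggs, light the pointed end and look for a uniformly dark shadow with a definite margin, which favors life. A merely large shadow could be rotten yolk.

Young living eggs can look indistinct too. Use last spring's successful eggs to learn when the edge firms up and to make age-matched examples, and leave younger eggs undecided.

This guidance has only limited support, from ibis, so try it blind on other old pictures. Check whether volunteers agree and how often each gets living and dead eggs right. Keep every egg until an experienced candler has checked for stopped growth, a shifting shadow, and fluid entering the air space on gentle tilting.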